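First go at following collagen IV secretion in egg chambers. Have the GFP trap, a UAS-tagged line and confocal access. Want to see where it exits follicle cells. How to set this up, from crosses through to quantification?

Use the UAS line for a short pulse of new collagen and the trap (presumably Vkg-GFP) as your endogenous reference. The trap alone mostly shows accumulated basement membrane, which hides the exit site.

- Cross traffic jam-Gal4 with tub-Gal80ts to the UAS line at 18°C. Keep driver-only and unshifted controls, and include a contrasting membrane marker for live work.

- Yeast young females for two days with males, then shift to 29°C. Pilot 0, 3, 6, 12 and 24 hours, then sample closely around the first signal. Start with stages 7 to 8, when secretion is strong.

- Dissect in Schneider's medium and remove the muscle sheath. To label only secreted protein, incubate live chambers with anti-tag antibody or nanobody for 30 minutes on ice, wash, and fix in 4% formaldehyde for 15 minutes without detergent. Then permeabilise and stain Dlg for lateral membranes. A cytoplasmic version of the tag controls for leakiness.

- Image the whole cell height with a 63x objective at 0.3 µm steps, keeping settings constant. Expect new collagen between cells, towards the basal end of the lateral membranes, as well as underneath them.

- Measure background-subtracted surface signal in apical, lateral and basal masks, reporting both mean intensity and fraction of the total. Aim for 10 to 15 stage-matched chambers per time point from at least five females, in three independent experiments. Average cells within each chamber.

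The earliest extracellular signal is your best candidate for the exit site. Bright intracellular puncta are often collagen in the ER, especially with overexpression, so don't score them as secretion.

To confirm at native levels, or if the UAS protein aggregates, culture trap chambers in Schneider's with 15% serum and 0.2 mg/ml insulin. Bleach a broad patch of basement membrane and image every two to five minutes for an hour or two. The follicle cells migrate along the matrix at these stages, so track the cells as well as the bleached patch.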